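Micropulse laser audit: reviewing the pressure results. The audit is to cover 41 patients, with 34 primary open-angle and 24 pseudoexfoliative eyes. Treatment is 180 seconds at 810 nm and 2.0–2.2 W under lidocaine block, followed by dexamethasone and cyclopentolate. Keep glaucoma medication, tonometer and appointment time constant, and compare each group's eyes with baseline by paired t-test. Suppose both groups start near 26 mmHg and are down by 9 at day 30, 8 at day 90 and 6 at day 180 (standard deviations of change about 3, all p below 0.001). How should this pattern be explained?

The first question is whether the statistics exaggerate the evidence. With 58 eyes from 41 patients, 17 people contribute both eyes, and fellow eyes tend to respond alike. The weakest comparison is the 6 mmHg fall in 24 pseudoexfoliative eyes, which has a standard error of about 0.6 and a t value near 10. Even if these were only 12 perfectly correlated pairs, t would be about 7, still with p below 0.001. Allowing for clustering would widen the intervals without changing the finding.

Regression to the mean also deserves attention, since eyes are often listed for laser after a high reading. It might contribute roughly 1–2 mmHg, which can be checked against earlier clinic pressures. Explaining the whole result would require baselines to exceed usual pressures by at least 6 mmHg on average, which is unlikely with a consistent tonometer and appointment time. Nor would it readily produce a large fall followed by a gradual rise.

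The accompanying drops are a weaker explanation still. Dexamethasone and cyclopentolate tend, if anything, to raise pressure, and a short course would be long finished by day 180. Postoperative inflammation can lower pressure and may add a little at day 30, but it should have settled by the later visits.

The pattern is therefore best explained as a real pressure-lowering effect of the laser that partly wanes over six months. Pressure falls to about 17, 18 and 20 mmHg, reductions of roughly 35%, 31% and 23%. Micropulse treatment is thought to reduce aqueous production and increase uveoscleral outflow, and the upward drift is consistent with ciliary tissue recovering from a largely non-destructive treatment, although pressures alone cannot establish the mechanism. Both groups benefit, without this proving equivalence between them, and continued follow-up is warranted because some eyes may need retreatment.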